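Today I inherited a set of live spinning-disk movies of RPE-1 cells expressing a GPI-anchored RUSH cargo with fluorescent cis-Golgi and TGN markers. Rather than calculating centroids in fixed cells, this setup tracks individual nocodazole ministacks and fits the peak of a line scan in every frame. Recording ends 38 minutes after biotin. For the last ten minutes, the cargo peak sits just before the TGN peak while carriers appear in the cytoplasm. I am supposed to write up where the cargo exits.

Writing "exits before the TGN" would treat one blurred peak as one population. At this resolution, cis and TGN pools can merge into a hump between them, so line scans mislead much as centroids do. Tracking a single stack doesn't rescue me, because the ER probably keeps feeding it.

My priority is longer movies, lasting at least 60 minutes and ending once the ER is dark but stacks are still visible. I'll run galactosyltransferase in parallel to see whether cargo passes it, and I'll plot profile widths for signs of mixing.

I'll also fix sister dishes at 30 minutes for immunogold EM. With GM130 for orientation, I can count gold percentages by cisterna and tubulovesicular TGN in about 20 stacks. Two separated peaks would expose the blur.

For secretion, I need a soluble companion with a furin site. Finding it mostly uncleaved in lysate and wholly cleaved in medium would support TGN transit without proving it.

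This reasoning rests largely on HeLa work, and other groups' findings are inconsistent, so I'll require agreement from all three checks in RPE-1. Meanwhile, my draft will call TGN passage likely but untested.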